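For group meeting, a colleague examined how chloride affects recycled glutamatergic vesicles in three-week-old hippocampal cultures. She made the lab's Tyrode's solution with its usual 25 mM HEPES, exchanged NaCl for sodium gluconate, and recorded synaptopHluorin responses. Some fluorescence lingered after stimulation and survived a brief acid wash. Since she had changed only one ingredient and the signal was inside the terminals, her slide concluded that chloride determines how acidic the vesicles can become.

The wash locates the signal but does not explain it. Changing that one ingredient also makes another matter, since in low chloride the trapped HEPES can limit how far pH falls. These vesicles might acidify completely with 5 mM HEPES, or with methanesulfonate replacing gluconate.

She should cross all three anions with 5 and 25 mM HEPES, fitting both the plateau and the decay of acid-protected fluorescence just after stimulation. Only a defect common to both substitutes at both concentrations belongs to chloride. The available evidence, though slim, points to slower acidification.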